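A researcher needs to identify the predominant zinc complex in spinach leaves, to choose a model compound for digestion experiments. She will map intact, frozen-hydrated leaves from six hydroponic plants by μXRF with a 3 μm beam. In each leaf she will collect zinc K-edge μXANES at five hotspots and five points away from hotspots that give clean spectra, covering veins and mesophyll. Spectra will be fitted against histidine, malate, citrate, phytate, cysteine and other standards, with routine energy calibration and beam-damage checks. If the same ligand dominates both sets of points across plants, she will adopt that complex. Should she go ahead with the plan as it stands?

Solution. The quantity required is the complex holding the largest share of total leaf zinc, since digestion acts on the whole leaf. The measurement is the best-fitting ligand at sixty tiny spots, so the task is to decide whether those spots can speak for the rest.

Sample alteration can be set aside first. Freezing hydrated leaves limits redistribution and ligand exchange, hydroponic growth avoids soil particles, and beam damage is already being checked. Fluorescence self-absorption could flatten spectra, but leaf zinc is generally far too dilute for that to change the ranking. Similarity among standards is a real limit, because malate and citrate are hard to distinguish by XANES. However, both form labile complexes that dissociate in stomach acid, so identifying the carboxylate class would serve her purpose.

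Point selection is harder to dismiss. Hotspots are rich in zinc by definition, and the other points qualify only if they give clean spectra, which with a 3 μm beam also demands plenty of zinc. Both sets therefore favour concentrated pools, and they could agree simply because they passed similar filters. Suppose, for illustration, that measurable locations cover 5% of the leaf at five times the concentration elsewhere. They would hold 25 parts of zinc against 95 in the remainder, or about a fifth of the total. Phytate or thiol complexes could win at every measured point while dilute organic acid complexes in mesophyll vacuoles held most of the metal. Covering veins and mesophyll in six plants would repeat that bias.

She should therefore amend the plan before proceeding. She should collect bulk XANES on cryogenically ground, still hydrated leaf material from each plant, using a broad beam and enough repeat scans for a reliable fit. That spectrum weights each species by its share of the zinc and should determine the model compound, leaving the microprobe to show location. The original spots might give the same answer, but the risk that they would mislead her is substantial.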